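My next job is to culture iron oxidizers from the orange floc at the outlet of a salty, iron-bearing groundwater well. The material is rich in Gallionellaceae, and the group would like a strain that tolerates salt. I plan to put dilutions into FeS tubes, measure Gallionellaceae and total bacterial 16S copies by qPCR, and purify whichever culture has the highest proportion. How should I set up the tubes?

The layout of the tube matters most. With spring mats rich in this family, the customary semisolid overlay leaves them below a tenth of bacterial copies, while liquid over an FeS-free shelf makes them a large majority at high dilution. That advantage appears to carry over to saline groundwater, so I expect it here but will check.

First I need medium matching the well's Na, K, Mg, Ca, inorganic carbon and pH, with 0.19 mM ammonium and 0.29 mM phosphate. I'll set 1–2 mL, containing 0.5% agarose, in each 10 mL screw-cap tube.

Next I'll mix FeS suspension 1:1 with medium, add 1.3% agarose and autoclave it. Holding each tube at about 45°, I'll set 0.5–0.8 mL against one side. The base left uncovered is the shelf, so I mustn't let FeS run across it. Then I'll add 4.0 mL of medium without agarose and leave air above.

Each tube gets 100 µL of floc diluted 10^-4 to 10^-6, followed by 14 days near the well's temperature. I'll run qPCR on the shelf precipitates and divide Gallionellaceae copies by bacterial copies. A minority at 10^-4 would be normal.

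For the check, I'll give identical dilutions to duplicate shelf and semisolid tubes of the same medium and volume, with uninoculated blanks alongside. On day 14 I'll compare whole-tube copies and shares, counting growth only well above what I added. That tells me which design works better, though not why. If neither grows, I'll measure oxygen and Fe(II) where oxides collect and try a heavier inoculum.

The best culture then needs three or four dilution series to 10^-7, plus purity and identity checks, since I could miss the well's commonest lineage. I'll do those transfers in shelf tubes if they win by more than the duplicates differ, and in semisolid tubes otherwise.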